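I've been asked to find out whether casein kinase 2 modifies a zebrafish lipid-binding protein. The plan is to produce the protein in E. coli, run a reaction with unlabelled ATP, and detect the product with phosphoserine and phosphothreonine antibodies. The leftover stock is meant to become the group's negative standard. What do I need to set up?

First I need to know what the stock contains. Lacking a kinase domain doesn't ensure that a protein leaves E. coli free of phosphate. AtUBP1b doesn't, though one plant protein can't predict mine.

Every blot gets a no-kinase lane from the same batch. I'll also compare 5 µg lanes with and without lambda phosphatase, using a known phosphoprotein to prove the reagents. For 10 nmol, that means 2000 units in 50 µL of buffer with 2 mM MnCl2, for one hour at 30 °C.

Can I rely on that to strip everything? No. AtUBP1b keeps some signal, going by blots nobody has put numbers to, and the fate of its phosphotyrosine is uncertain.

If my stock is blank, I'll proceed, remembering that the antibodies miss sites. If its signal disappears, I'll use treated protein with the phosphatase removed. If signal lingers, I'll run a Phos-tag gel before offering it as a standard. In every case, casein kinase 2 gets credit only for signal beyond my no-kinase lane.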